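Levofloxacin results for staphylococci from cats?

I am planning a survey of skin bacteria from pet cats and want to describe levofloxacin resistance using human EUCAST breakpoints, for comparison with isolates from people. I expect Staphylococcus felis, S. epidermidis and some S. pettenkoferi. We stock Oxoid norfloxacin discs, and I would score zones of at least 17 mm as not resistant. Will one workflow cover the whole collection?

Give the S. pettenkoferi isolates their own workflow, with a measured levofloxacin minimum inhibitory concentration (MIC) for each. Levofloxacin-resistant isolates of that species can pass the 17 mm norfloxacin screen, and each miss would lower your resistance estimate. This is known in European human clinical isolates tested with Bio-Rad discs, and you should assume that your feline isolates and Oxoid discs need the same precaution.

Here is how to do it.

1. Identify everything by MALDI-TOF, since the species determines which isolates get the extra test.
2. Subculture each S. pettenkoferi twice on trypticase soy agar with 5% sheep blood at 37°C for 48 hours.
3. Make a 0.5 McFarland suspension in 0.9% NaCl.
4. Run levofloxacin broth microdilution, with the norfloxacin disc on Mueller-Hinton agar alongside it. Keep the diameter in millimeters in your spreadsheet.
5. Score an MIC above 1 mg/L as resistant. Score one above 0.001 up to 1 mg/L as susceptible at increased exposure.
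6. Where the disc passes but the MIC is resistant, use a levofloxacin gradient strip to recheck.

You may be tempted to save plates by testing only the smaller passing zones. Clinical isolates typically give around 36 mm, and resistant ones can turn up in the low to mid 20s, so a zone like that is a real warning. It is not a validated selection rule, though. The misses might arise because the species starts with such wide zones, or because norfloxacin detects some resistance poorly, in which case the zone need not shrink much. The MIC covers both possibilities.

For your survey, follow standard screening guidance for the other staphylococci, and order enough microdilution plates to classify every S. pettenkoferi by MIC.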